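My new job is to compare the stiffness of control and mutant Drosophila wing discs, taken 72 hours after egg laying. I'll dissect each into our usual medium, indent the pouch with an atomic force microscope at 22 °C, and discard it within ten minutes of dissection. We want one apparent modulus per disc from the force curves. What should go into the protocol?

The main thing is to take every disc from larva to probe quickly and identically, in our usual medium. Differences in damage or mounting could otherwise pass for differences in stiffness.

The age did remind me of adenosine deaminase, which bench experience favours when young wing discs have to keep growing through many hours of culture. But each of mine is finished within ten minutes, and a force curve does not require continued growth. I have no reason to add the enzyme or run a medium comparison.

Here is the order of work.

1. I'll stage both genotypes from equally short egg collections and raise them together, so that their ages match.

2. Before dissecting, I'll let the instrument settle at 22 °C and calibrate the cantilever's spring constant and deflection sensitivity. I'll use the same spherical probe for both genotypes.

3. I'll dissect one larva at a time, alternate genotypes, and note the time. Torn or stretched discs will be discarded.

4. Each disc will be attached to a coated dish with the same face upward and kept submerged throughout.

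5. I'll record a few curves near the centre of the pouch at a fixed approach speed, keeping the indentation shallow relative to the tissue's thickness.

6. I'll find the contact point and fit the same depth range in every curve, using the Hertz model for a sphere: F = (4/3)[E/(1 − ν²)]√R δ^(3/2). Here F is force, E is the apparent modulus, R is probe radius and δ is indentation. I'll assume the same Poisson ratio, ν, throughout.

7. I'll average the fits within each disc and use one disc per larva, so that repeated indentations aren't counted as independent samples.

Then I'll compare the two genotypes using those per-disc values. I can book the instrument and use the medium we already have.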